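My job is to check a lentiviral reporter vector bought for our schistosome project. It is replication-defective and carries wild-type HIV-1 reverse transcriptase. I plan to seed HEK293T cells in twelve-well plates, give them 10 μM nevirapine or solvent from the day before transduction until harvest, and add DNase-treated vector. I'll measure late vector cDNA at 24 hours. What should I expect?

This check treats a drug's effect as proof that a signal is real, which only works if the drug gets to the enzyme. Otherwise a perfectly good vector looks like contamination. Intact schistosomula pose that problem: antiretrovirals can leave their provirus signal untouched despite integration, perhaps because the animals shut the compounds out or pump them away.

Although this vector is destined for worms, the recipients on my plate are human cells in a monolayer. Nevirapine enters them readily, needs no activation, and inhibits this reverse transcriptase. These are the conditions in which the inhibitor control is well established.

So I expect plenty of late cDNA with solvent and far less with nevirapine. If the two were equally high, I would have good reason to question the drug stock or suspect residual plasmid. I'll run the ordinary comparison and take a sharp drop as evidence of genuine reverse transcription in these cells.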